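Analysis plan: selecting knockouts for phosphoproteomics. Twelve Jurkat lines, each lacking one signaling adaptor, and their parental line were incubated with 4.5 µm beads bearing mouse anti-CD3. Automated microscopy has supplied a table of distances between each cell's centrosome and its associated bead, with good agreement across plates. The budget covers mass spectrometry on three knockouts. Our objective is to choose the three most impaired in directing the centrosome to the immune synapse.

Selection will rest on a flat-surface assay. Jurkat cells can efficiently internalize anti-CD3 beads, which may then lie near the centrosome without a synapse. Ranking the existing distances could spend the budget on uptake mutants. Plate agreement cannot exclude this, nor can non-activating beads, which may be internalized less.

Subtracting a chance baseline that assumes external beads also fails. By rough geometry, ignoring the nucleus, a random point in a 10–12 µm cell falls within 2 µm of an external bead's surface about 3–5% of the time, versus 20–40% for a bead just inside.

1. Treat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C. Prepare non-activating adhesive chambers alongside them.
2. Bind 1 µg/ml mouse anti-CD3 to each line for 20 minutes on ice, leaving control cells without antibody.
3. Plate for 15 minutes at 37°C and fix in warm 4% paraformaldehyde.
4. Apply phalloidin and rabbit anti-tubulin. An anti-mouse secondary would detect the stimulating antibody.
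5. Collect stacks from random fields at roughly 0.2 µm spacing. Include all cells, with a minimum of 70 per condition.
6. Classify a cell as polarized when its centrosome is central and against the stimulatory surface in both xz and yz.
7. Report centrosome height divided by cell height, because knockouts may spread differently. Derive any cutoff from the non-activating controls.
8. Advance the three lines with the largest reproducible loss of polarization relative to parental cells.

The original table will be reported as proximity, with internalization named as an alternative explanation. Evidence for Jurkat uptake is qualitative, and the resulting scoring bias is unmeasured. Beads may be reinstated if membrane-stained stacks show that uptake is rare across our lines.

Any validation in primary T cells will include the same check, since they also engulf beads. We will score confirmed external contacts only and move to glass if uptake is frequent.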